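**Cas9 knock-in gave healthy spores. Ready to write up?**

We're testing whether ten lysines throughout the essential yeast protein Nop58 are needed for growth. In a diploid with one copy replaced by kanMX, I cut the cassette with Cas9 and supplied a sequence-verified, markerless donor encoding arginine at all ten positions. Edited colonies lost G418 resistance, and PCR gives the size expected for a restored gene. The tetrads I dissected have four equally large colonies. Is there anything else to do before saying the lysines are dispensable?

**Best answer**

Yes, you need the sequence of the gene in those spores. Cas9 determines where the break occurs, but the cell can repair it using your donor, the intact homolog, or parts of both. Each route can remove kanMX and restore a gene of the expected size. Four healthy spores could all be wild type, or two could carry only some arginines. The same uncertainty affects conventional marker replacement in a heterozygous diploid. I can't predict the proportions for your locus, so measure them as follows.

1. Choose several independently edited diploids and dissect each. Keep records of any that give dead spores.
2. Amplify and sequence the whole of NOP58 from all four spores of a tetrad from each diploid, since no marker identifies the edited pair. Check all ten codons, especially those toward the donor's ends. The substitutions should segregate 2:2, and mixed peaks in a spore suggest an extra wild-type copy.
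3. If a diploid repeatedly gives only two living spores, clone and sequence its alleles separately. It may contain the complete mutant, which you would miss by studying only healthy tetrads.
4. Record the substitutions each haploid really has. Any position that still encodes lysine is untested, though that alone is no evidence of its importance.
5. If you keep getting incomplete alleles, clone the ten-site version with its native promoter into a centromeric plasmid, which needs no integration. Transform the unedited heterozygote, sporulate, and recover G418-resistant haploids carrying the plasmid. Confirm the allele's sequence once more.
6. Compare growth with a matched control. For plasmid strains, use the deletion carrying wild-type NOP58 on the same vector, because copy number varies.
7. Check for milder effects on localization or rRNA processing, and in backgrounds that weaken parallel pathways.

If a haploid with all ten confirmed changes grows normally, you can say that arginine is tolerated at those positions under the conditions you tested.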